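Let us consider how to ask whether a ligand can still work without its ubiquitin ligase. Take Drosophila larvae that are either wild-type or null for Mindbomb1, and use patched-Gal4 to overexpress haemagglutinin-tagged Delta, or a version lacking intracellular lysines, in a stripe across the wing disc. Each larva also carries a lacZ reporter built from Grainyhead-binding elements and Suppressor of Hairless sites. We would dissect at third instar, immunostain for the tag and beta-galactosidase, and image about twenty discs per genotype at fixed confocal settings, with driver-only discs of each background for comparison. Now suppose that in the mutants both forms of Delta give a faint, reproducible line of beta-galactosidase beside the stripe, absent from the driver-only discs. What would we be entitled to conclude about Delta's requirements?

I'll follow the signal from ligand to stain. Delta is made in the patched stripe, reaches the surface and engages Notch on neighbouring cells. Cleaved Notch then joins Suppressor of Hairless on the reporter, and beta-galactosidase accumulates. Within the stripe, abundant Delta inhibits Notch in the same cell, so real signalling should be clearest just outside it.

Could overexpression switch on the reporter some other way? The Grainyhead sites make it sensitive, but Suppressor of Hairless keeps it repressed without Notch input. Gal4 effects are covered by the driver-only discs. Stress from excess protein, or bleed-through from the tag stain, should coincide with the expressing cells. To produce an adjacent line, an artefact would need to cross to neighbours and mimic the geometry of a contact-dependent ligand. That is much less likely than Delta activating its own receptor.

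Could the ligand still be getting ubiquitinated? Maternal Mindbomb1 has faced days of turnover and roughly hundredfold or greater dilution. Neuralized is largely confined to sensory precursors, making it a poor source of a continuous line. Another ligase acting on Delta's lysines cannot explain the lysine-free result, and the standard haemagglutinin epitope adds no lysines back, although I haven't excluded modification of other residues or partner proteins.

At the last step, stable beta-galactosidase accumulates over time, so a faint line can represent quite weak signalling, and its brightness is not a linear measure of ligand activity.

I would conclude that overexpressed Delta can weakly activate Notch without Mindbomb1, and that this residual activity does not require its intracellular lysines. Stronger activation by normal Delta in wild-type discs would show that Mindbomb1 is still needed for full activity. I would not extend this to saying that endogenous levels suffice for normal development, or that endocytosis is unnecessary.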